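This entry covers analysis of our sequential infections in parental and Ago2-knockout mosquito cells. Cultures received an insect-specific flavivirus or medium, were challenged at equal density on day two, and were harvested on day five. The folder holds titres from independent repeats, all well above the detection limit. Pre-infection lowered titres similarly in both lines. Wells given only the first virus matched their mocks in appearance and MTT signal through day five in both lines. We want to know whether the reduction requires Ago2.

Compare exclusion directly between the two lines, and read the result in the usual way. This comparison misleads when the first virus injures RNAi-deficient cells, because failing cells make little challenger and can conceal a lost mechanism. Here, both lines stayed as healthy as their mocks through harvest, so that concern does not apply.

1. Pair each pre-infected culture with the challenge-only culture from the same line and repeat. This keeps differences between lines or days from being counted as exclusion.

2. Calculate exclusion for each pair as log10(challenge-only titre / pre-infected titre). A value of 1 means a tenfold reduction. The titres are well above the detection limit, so the assay floor is not making the lines look alike.

3. Subtract parental exclusion from knockout exclusion within each repeat, and report the mean difference with its confidence interval. Average technical replicates first, because wells from one setup are not independent experiments.

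4. Judge the difference against the size of parental exclusion. If the knockout clearly retains exclusion, Ago2 is not required for it. A narrow interval around zero also argues against a substantial contribution, whereas a wide interval leaves room for a partial role and calls for more repeats.

5. Show the existing viability readings beside the exclusion values, expressed within each line as 100 × infected signal / mock signal. Readers can then see that the comparison was made between healthy cultures.

6. State the conclusion for the conditions tested. Similar exclusion in these comparably healthy lines supports saying that Ago2 is dispensable for this virus pair over five days. Other viruses or later harvests could behave differently, but the present data need no redesign.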